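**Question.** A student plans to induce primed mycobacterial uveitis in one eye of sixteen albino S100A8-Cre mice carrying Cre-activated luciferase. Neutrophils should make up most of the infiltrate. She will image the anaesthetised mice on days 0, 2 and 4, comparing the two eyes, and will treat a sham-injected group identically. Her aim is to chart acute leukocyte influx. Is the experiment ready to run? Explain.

**Model answer.** Inflammation from the needle itself is already controlled by the sham group.

The weak assumption is that labelling the commonest cell guarantees a visible signal in a whole animal. A source is detectable only if it can be told apart from the light around it, and a driver determines both.

With S100A8-Cre, facial skin shines before disease begins, which may explain why inflamed eyes that glow after removal show no reliable excess in place. The student risks a flat curve and a false negative.

She should switch to LysM-Cre, whose live contrast is better in this model despite its broader myeloid labelling, and measure the neutrophil fraction separately. Background also changes from day to day, so at each session she should calculate D = (inflamed eye flux − fellow eye flux) / head-fur flux. The sixteen mice should wait until a pilot, with uveitis confirmed by optical coherence tomography, shows D exceeding baseline and sham values and following flow cytometry.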